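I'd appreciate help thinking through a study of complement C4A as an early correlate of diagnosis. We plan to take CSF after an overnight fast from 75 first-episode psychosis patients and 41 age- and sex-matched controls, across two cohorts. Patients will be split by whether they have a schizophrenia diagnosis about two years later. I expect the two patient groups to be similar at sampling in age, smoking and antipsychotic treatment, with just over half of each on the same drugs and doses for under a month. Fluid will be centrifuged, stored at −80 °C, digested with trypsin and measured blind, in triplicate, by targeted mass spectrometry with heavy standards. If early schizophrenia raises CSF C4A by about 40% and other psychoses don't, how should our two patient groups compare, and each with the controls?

I first wonder whether medication could create or hide the difference. To separate the patient groups, it would need to act very differently in them, which is unlikely with similar drugs, doses and brief exposure. It could shift both relative to controls, but I see no reason to expect anything near 40%, and the untreated patients provide a check.

Next I consider the measurement. C4A and C4B are nearly identical, so a shared peptide would dilute the rise to roughly 20% if they were equally abundant. Targeted mass spectrometry can distinguish them with an isotype-specific peptide, so this only needs confirming.

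C4A copy number and entry from plasma will also vary between people. That should produce overlapping distributions, but with perhaps 35 to 40 people per group and a rough spread of 40 to 50%, a 40% rise is about three standard errors and should usually be detectable.

I therefore expect patients later diagnosed with schizophrenia to have about 1.4 times the C4A of both the other patients and the controls, with those two groups similar. Both cohorts should point the same way, although each alone may miss significance. That would make C4A an early group-level correlate of diagnosis, with too much overlap to classify individuals reliably.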